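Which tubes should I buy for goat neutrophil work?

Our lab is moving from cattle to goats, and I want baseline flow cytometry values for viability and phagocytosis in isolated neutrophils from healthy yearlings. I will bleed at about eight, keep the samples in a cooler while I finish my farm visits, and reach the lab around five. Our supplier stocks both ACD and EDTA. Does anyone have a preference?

Best answer: Your nine-hour wait matters more than the tube. In chilled cattle blood, neither anticoagulant prevents neutrophil apoptosis, and viability slips from roughly 90% to roughly 80% within six hours. Visit the goats last, if feeding times allow, or hire a courier, so that isolation starts within three hours of the first bleed. That limit comes from sparse cattle evidence and needs validating in goats. Process paired tubes immediately and at your longest delay, then count the preparations with at least 80% of neutrophils negative for both annexin V and propidium iodide.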